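"This protein binds anything," says the hurried reader of a gel in which excess random DNA abolishes binding to a labelled sequence. The protein may actually be highly selective. One possible explanation is that weak partners, in sufficient numbers, occupy nearly all of it. What a limited binder holds depends on abundance as well as preference.

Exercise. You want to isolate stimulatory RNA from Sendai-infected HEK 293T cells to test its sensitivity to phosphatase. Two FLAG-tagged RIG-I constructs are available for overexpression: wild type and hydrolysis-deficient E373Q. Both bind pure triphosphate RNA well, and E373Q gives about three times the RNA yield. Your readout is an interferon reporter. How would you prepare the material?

Solution. Binding to a pure ligand does not establish capture from a mixture. Viral RNA is our labelled sequence, and host RNA is the random competitor, except that we cannot choose its dose. RIG-I normally escapes host duplexes by hydrolysing ATP. The mutant probably remains stuck, so choosing it for yield would leave no activity for the phosphatase to remove.

Use wild type. The mutant's RNA is essentially non-stimulatory, a much greater loss than threefold dilution would cause, and one whose size the analogy alone could not tell you. Run irrelevant-protein and RNA-binding-mutant pulldowns from infected cells to define background. Confirm that about 250 ng of the wild-type preparation per well of a 24-well plate clearly exceeds both, and then divide it between phosphatase and mock treatments.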